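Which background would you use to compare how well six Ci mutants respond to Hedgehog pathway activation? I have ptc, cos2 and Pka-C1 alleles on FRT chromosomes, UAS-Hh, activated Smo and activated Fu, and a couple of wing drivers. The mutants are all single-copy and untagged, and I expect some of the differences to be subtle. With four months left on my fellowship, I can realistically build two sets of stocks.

I'd build the first set with each mutant over a ci null, plus ptc-lacZ, and use the normal Hedgehog gradient. Stripe height, stripe width and anterior En reveal subtle differences that maximal activation can hide.

For the second, add activated Fu with your more uniform wing driver, and measure ptc-lacZ in anterior cells far from the boundary. That tests activation fairly directly without needing clones. Pilot it with wild type now, dropping to 18°C if it saturates. Keep Cos2 present here, since without it activated Fu can fail to stimulate, or even inhibit, otherwise responsive mutants that lack some Fu phosphorylation sites.

Choose ptc clones instead if maximal response matters most, or Pka-C1 or cos2 clones if you suspect differences beyond processing.

Include matched single-copy wild-type Ci in every staining, aim for 15 discs per genotype, and co-stain with 2A1 to distinguish abundance from activity.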